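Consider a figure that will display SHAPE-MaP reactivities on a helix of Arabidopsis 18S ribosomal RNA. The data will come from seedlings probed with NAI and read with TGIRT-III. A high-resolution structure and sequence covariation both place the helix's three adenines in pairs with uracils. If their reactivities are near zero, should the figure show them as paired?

Background-subtracted signal is roughly the chance of modification multiplied by the chance that an adduct is recorded as a mutation. Pairing lowers the first factor, but a small product cannot reveal which factor is small, or why. This matters in seedling mRNA read with NAI and TGIRT-III, where, on limited evidence, adenine responds least, so its silence alone cannot establish pairing.

Here, however, pairing follows from the solved structure and covariation. Neither depends on mutation rates, so the assignment stands whatever keeps these adenines quiet. Draw all three as paired.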